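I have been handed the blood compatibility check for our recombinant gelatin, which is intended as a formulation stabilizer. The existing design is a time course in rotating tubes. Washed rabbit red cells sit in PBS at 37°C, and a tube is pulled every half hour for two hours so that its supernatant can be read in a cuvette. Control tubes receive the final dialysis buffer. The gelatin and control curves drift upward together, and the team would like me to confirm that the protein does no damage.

I cannot confirm that from overlapping curves. The control cells have no protein around them, and washed cells can lyse under those conditions alone. Gelatin might suppress that background while causing some lysis itself. Using tubes and cuvettes does not remove this possibility, and dialysate is still just buffer. For now I can say only that lysis did not exceed the control. An effect about as large as the background could be hidden.

What I need most is a zero that also contains protein.

1. I will make up bovine serum albumin (BSA) in the same dialysate, matching the molarity of each gelatin dose. If their molecular weights are far apart, I will include a mass-matched set too.
2. I will rotate gelatin, BSA, dialysate and fully lysed tubes together, using one cell preparation.
3. I will spin samples and read supernatant hemoglobin at time zero and at every later pull, to see how much background develops.
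4. From the absorbances at each time, I will compute percent hemolysis as 100 × (A_gelatin − A_BSA) / (A_full − A_BSA). The dialysate curve gets reported separately.

If dialysate runs above BSA, the old zero was unsuitable. If they agree, the choice hardly matters. Should the BSA tubes themselves climb well above their starting value, I will titrate the BSA, get fresher cells or stop earlier.

A slight excess over BSA could simply mean that gelatin protects less well. Before calling it lytic activity, I want a dose response and a comparison with a second inert protein. If we end up putting carrier BSA in every tube, I must also test without it, since albumin can bind and inhibit some lytic agents.

This precaution rests on practical observation and known albumin effects. I have no established error size or best BSA concentration to borrow, so I will measure the gap in our own tubes.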